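When does a sample stop changing? It is often later than we think, my dear colleague. Give Medicago roots a chitin fragment to test their sensitivity, and their enzymes shorten it while you record. The effective dose falls, and the roots look less responsive than they are.

Or freeze plasma for many months. Apolipoprotein F gradually separates from the low-density lipoprotein that carried it, so anyone assaying only those particles underestimates what was originally bound, even if the tube has never thawed.

The mechanisms differ, but both measurements include the waiting.

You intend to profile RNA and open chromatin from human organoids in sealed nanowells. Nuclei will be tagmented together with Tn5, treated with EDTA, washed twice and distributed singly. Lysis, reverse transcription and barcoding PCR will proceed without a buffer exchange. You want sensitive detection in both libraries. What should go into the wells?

Your wells also confine a sample with potential reactants, giving it time to acquire new forms. Released DNA is your chitin, and carried-over Tn5 may cut it, while free adapters prime unwanted products. That probably explains why, in droplets, 4 mM MgCl₂ improves RNA recovery but reduces the share of chromatin reads in peaks. I suspect that wells would lose weak peaks too.

Unlike the plasma protein, this signal has no separate peak to add back, so try prevention. Load 4 mM MgCl₂ with 1 µM unamplifiable decoy duplex and 0.5 µM 3′-blocked adapter complement, all final. Test against additive-free 2 and 4 mM wells. Success means nearly the 2 mM peak share with no sacrifice of RNA.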